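A colony count is meant to tell you how many bacteria are alive. You break up a biofilm, plate it, and assume one cell per colony. But caffeine toughens Streptococcus mutans biofilms, probably by inducing an adhesive protein, so treated samples stay lumpy and should yield fewer colonies even without extra deaths. Whenever packaging differs along the very axis you are comparing, it can masquerade as loss.

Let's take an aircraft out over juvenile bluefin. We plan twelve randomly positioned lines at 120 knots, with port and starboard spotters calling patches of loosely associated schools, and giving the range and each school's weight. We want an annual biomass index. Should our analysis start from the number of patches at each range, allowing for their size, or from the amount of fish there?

Ask who decides where a patch ends. A person does, and if that decision shifts with viewpoint, the same material comes in different numbers of packages. Close in, two spotters may carve one patch in two. Far out, one spotter may call it all at once. So schools are our cells, patches our colonies, and distance our caffeine.

A detection function would see few, large patches far away, infer that small ones were overlooked, and inflate the index. Allowing for size won't rescue it, because size shifts with the grouping too.

The microbiologist has to sonicate longer. We need only arithmetic, since regrouping leaves the amount of fish unchanged. Take the second route. Before fitting any curve, plot total schools and total biomass in distance bands of equal width. Should those decline, narrow the range or model the detection of individual schools. Where they are flat, use a strip transect, dividing the biomass inside by twice the half-width times the distance flown.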